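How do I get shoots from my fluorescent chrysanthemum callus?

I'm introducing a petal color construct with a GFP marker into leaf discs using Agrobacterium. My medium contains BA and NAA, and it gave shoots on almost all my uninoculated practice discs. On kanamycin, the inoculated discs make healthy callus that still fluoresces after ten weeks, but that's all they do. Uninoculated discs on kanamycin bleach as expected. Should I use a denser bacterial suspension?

Leave the suspension alone for now, because lasting fluorescence suggests that delivery works. Try another auxin first. Your practice discs only showed what unstressed tissue likes, and transformed cells on antibiotics can need something that no amount of your current auxin supplies.

Set up parallel NAA, IAA and IBA series at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L, crossed with BA from 1.5 to 3.0 mg/L in steps of 0.5. Don't skip auxin doses, as the window may be tiny. Use inoculated discs under your normal selection, with your present recipe alongside. Start each hormone mix at preculture and stick with it at every two-week transfer until shoots appear.

Give each mix about 150 discs over four or more plates and separate infection days. That gives you roughly 95% odds of a hit if the true rate is 2%. Run it in rounds if necessary, and score independent glowing shoots per disc inoculated.

The doses come from sparse grapevine evidence, so retest your winner in a fresh batch.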